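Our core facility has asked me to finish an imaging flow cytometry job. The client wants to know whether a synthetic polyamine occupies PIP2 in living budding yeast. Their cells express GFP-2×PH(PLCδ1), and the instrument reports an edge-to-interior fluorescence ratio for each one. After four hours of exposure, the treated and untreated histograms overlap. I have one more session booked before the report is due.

At normal PIP2 levels, this probe can stay put despite an active binder, probably by outcompeting it. Collecting more events won't fix that. I'll lower PIP2 partway with inducible myristoylated PI3K p110α, confirm intermediate edge ratios, and run active and kinase-dead strains with and without polyamine. Sequestration predicts a larger drop with active enzyme. I'll also test whether the milder, soluble p110α makes probe-free cells grow worse on the compound. Only neomycin supports this approach so far, so I want both readouts to agree, plus total PIP2 measurements to exclude depletion.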